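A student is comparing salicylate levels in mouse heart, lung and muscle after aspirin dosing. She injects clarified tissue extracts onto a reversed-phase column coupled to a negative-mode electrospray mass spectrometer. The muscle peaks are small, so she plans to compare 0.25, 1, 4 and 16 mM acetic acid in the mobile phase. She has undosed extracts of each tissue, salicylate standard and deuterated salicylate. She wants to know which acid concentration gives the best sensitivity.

Question 1. When can fourfold steps conceal the benefit of an additive, and does that cause operate here?

They can conceal it when the helpful range is narrower than the gaps. This happens with peracetic acid in sprayed norharmane for MALDI imaging, where salicylate signal tracks the size and evenness of crystals on tissue. About 5 mM helps, yet 10 mM does harm, so close steps and microscopy are needed. The student's analyte reaches the source dissolved in column effluent. No crystalline coating forms, and her broad series is a reasonable first screen.

Question 2. How should she carry out the comparison?

First, she should spike undosed extract from each tissue with a fixed amount of salicylate near the expected sample level, keeping some unspiked. Next, she should prepare the four mobile phases and equilibrate the column fully with each before use. With the gradient, injection volume and source settings unchanged, she should inject each spiked extract three times and monitor the transition from m/z 137.02 to 93.03. Unspiked extracts will reveal background, and solvent blanks will reveal carryover. Finally, she should record peak area, noise, retention and peak shape, then repeat the first condition to detect drift.

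Question 3. How should she select a concentration and use it?

She should take the level with the best reproducible signal-to-noise ratio in muscle, provided that retention and peak shape are acceptable for all three tissues. Acid concentration generally changes these properties gradually, so similar results at neighboring levels can be read as a plateau. She can test an intermediate value if she needs further sensitivity. The choice should rest on salicylate's own signal, because dividing by the deuterated standard cancels any improvement they share. Once the mobile phase is settled, she should use that ratio to calibrate and quantify each tissue.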